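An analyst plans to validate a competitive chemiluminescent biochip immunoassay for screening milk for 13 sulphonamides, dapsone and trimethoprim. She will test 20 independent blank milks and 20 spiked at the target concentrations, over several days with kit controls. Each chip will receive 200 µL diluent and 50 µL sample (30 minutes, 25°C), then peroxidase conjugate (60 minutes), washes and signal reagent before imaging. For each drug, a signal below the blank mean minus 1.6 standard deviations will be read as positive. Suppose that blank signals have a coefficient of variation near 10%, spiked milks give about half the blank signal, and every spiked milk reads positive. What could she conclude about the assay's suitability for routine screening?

She could conclude that the assay detects the drugs at their target concentrations, but her cut-off would flag too many clean milks for routine use.

With a 10% coefficient of variation, the cut-off lies at 84% of the blank mean. Spiked milks, near 50%, fall well below it. However, assuming normally distributed signals, about 5.5% of blanks also fall below it for each drug, and every milk is tested for 15 drugs. If those readings were independent, roughly 57% of clean milks would give at least one positive. Correlation between spots on a chip would lower that figure, but the confirmatory workload would probably remain heavy. She should count how many of her 20 blanks are positive for any drug.

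The wide separation makes this easy to fix. A cut-off three standard deviations below the mean, at 70%, would flag roughly 2% of clean milks across the panel while still catching nearly all spiked ones, provided their relative variation is similar. She should verify that cut-off with fresh samples.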